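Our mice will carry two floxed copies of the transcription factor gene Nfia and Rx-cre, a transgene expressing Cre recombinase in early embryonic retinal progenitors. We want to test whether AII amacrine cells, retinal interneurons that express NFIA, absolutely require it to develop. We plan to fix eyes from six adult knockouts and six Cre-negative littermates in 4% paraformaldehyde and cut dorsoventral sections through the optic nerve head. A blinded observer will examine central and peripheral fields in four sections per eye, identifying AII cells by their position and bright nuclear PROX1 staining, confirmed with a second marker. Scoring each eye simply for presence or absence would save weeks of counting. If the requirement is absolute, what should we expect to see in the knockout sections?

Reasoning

An absolute requirement means that no cell lacking NFIA can become an AII cell. That predicts an empty retina only if Cre removes both copies in essentially every progenitor, so the forecast depends on the deletion as well as the biology.

Timing is unlikely to be the difficulty. Rx-cre acts before most amacrine cells are born, leaving time for any existing protein to decay or be diluted. Completeness is less secure, because Cre transgenes can be expressed mosaically, with variation between animals. An early progenitor that escapes passes a working allele to its descendants, which stay fairly close together and can produce a patch containing normal AII cells. Suppose your fields would ordinarily contain 300 AII cells per eye. With just 2% escape, you would expect about six survivors, so an eye with 98% loss could be scored as present, exactly like a control. Clustering would make that score depend on where the sections happened to fall.

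Misidentification worries me less. Horizontal and bipolar cells also express PROX1, but position, brightness and your second marker should exclude them. Nor should poor staining create a false absence, since those same cells provide a positive control within each section.

Escape from deletion is therefore the risk that matters, and neither genotyping nor blinding reveals it. You can recognise it because AII cells normally express NFIA. Survivors from undeleted progenitors should still contain the protein, whereas cells that developed without it should not.

If the requirement is absolute, I would expect severe depletion, with long empty stretches and quite possibly scattered cells or patches of survivors, all NFIA-positive. I cannot predict how much escape your colony will show, but it is plausible enough that presence alone should not count against your hypothesis. Co-stain for NFIA with an antibody against a region lost on deletion, and count AII cells per field by NFIA status. Only convincing NFIA-negative AII cells would argue against an absolute requirement.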